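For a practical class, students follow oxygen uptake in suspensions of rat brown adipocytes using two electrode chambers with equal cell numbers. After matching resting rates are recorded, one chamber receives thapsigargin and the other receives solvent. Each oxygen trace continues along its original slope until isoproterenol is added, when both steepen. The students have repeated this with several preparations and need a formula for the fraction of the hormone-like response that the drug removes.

Each slope measures a respiration rate, so a chamber supplies three values: B at rest, D after drug or solvent, and P at maximal stimulation. The customary measure of the response is P − D, which can be written as:

P − D = (P − B) − (D − B).

It can therefore shrink for two reasons. Stimulated respiration may fall, reducing the first term, or the drug may accelerate resting respiration, enlarging the second. Thapsigargin can do the latter in adipocytes, and when it does, only the rise from B avoids counting that acceleration as inhibition.

In these chambers, the traces kept their original slopes until isoproterenol arrived. Thus D = B, the second term vanishes, and the customary measure equals the total rise. The students can use the ordinary formula with means across preparations:

Fraction removed = 1 − (P − D)thapsigargin / (P − D)solvent.

No baseline adjustment is needed. A value near zero means that no inhibition was detected, while a reproducibly positive value reflects lower stimulated respiration and suggests a role for SERCA, provided the cells remain viable.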